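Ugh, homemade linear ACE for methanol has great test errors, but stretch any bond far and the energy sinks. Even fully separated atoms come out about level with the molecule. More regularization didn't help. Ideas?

Your energy zero is the likely culprit. Beyond the cutoff, ACE returns only its one-body terms. If you subtracted the mean training energy or fitted those constants, free atoms can land level with methanol, and regularization won't lift them. Fixing the constants to isolated-atom energies forces the fit to build a deep binding well.

1. Check the separated limit. It should lie about 22 eV above the molecule, and it should equal the sum of your constants. If it doesn't equal that sum, make sure every basis function vanishes smoothly at the cutoff.

2. Calculate isolated atoms with the same DFT settings, spin polarized (triplet C and O, doublet H). Subtract these from the training energies and refit with no intercept or centering of features or targets. Test errors may rise slightly, so judge the change by your scans.

3. Rescan each bond. Any remaining dips are probably extrapolation, since the atomic energies tend to improve the shape but only pin the far limit. Add 10 to 20 points per bond type out to the cutoff, plus some distorted versions, at lower weight. Use broken-symmetry unrestricted DFT so the fragments separate properly.

4. If wiggles persist, use a smoothness prior that penalizes high polynomial degrees, or fit on top of Morse bond terms.

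Breaking one bond should cost roughly 4 to 5 eV, which makes a handy check, though matching it closely takes training data on the fragments. Scan compression too, and add a repulsive core if the energy turns over there.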